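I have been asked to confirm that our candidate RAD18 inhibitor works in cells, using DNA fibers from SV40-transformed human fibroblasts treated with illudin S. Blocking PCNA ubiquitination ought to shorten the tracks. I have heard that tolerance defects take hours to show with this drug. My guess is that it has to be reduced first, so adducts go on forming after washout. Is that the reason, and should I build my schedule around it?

The delay is real in at least one line like ours. PCNA-K164R tracks are only a little shorter straight after treatment, but significantly shorter 3 h after washout, when wild-type tracks aren't. If I add IdU immediately, I could discard a working inhibitor.

My explanation is another matter. Illudin S does need reducing before it alkylates DNA, but nobody has shown that continued adduct formation causes the lag. The adducts might form early, with stalled forks and the cell's response accumulating over hours. Waiting helps in both cases, so I needn't settle this.

I'll give 25 µM CldU for 30 min, 50 ng/ml illudin S for 1 h, 3 h without illudin S, and 250 µM IdU for 30 min. The inhibitor stays in through the wait and IdU pulse. I'll compare lengths without expecting the colors to join.

I need vehicle, inhibitor-only and illudin-only dishes, K164R cells as a positive control, and a PCNA ubiquitination blot for target activity. I'll use the 3 h wait, and believe a negative only if the K164R tracks shorten.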